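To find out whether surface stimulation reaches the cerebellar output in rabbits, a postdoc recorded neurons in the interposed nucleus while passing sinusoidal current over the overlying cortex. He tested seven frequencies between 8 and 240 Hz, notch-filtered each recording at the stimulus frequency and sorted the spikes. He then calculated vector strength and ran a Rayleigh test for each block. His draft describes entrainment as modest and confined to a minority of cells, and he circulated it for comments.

The analysis cannot yet support that conclusion. Purkinje cells on opposing walls of a fold can be excited on opposite half-cycles, and their outputs converge in the nuclei. A target neuron may therefore fire at two phases 180° apart. Vector strength and the Rayleigh test both sum phase vectors, so two equal peaks cancel however sharp they are. The reanalysis should go as follows, with steps 3 and 4 mattering most.

1. Replace the notch with subtraction of a moving cycle-averaged artifact template, and compare spike waveforms across phases. Leftover harmonics or spikes missed at both current extremes can manufacture two peaks.
2. Inspect a phase histogram for every neuron at every frequency, since the shape can switch.
3. From the N phases θ, obtain ordinary vector strength, PLV1 = |mean(exp(iθ))|, and its doubled-phase counterpart, PLV2 = |mean(exp(2iθ))|, in which opposing peaks add.
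4. Decide responsiveness from the greater of the two. Its 99th-percentile chance level is about 2.3/√N for independent spikes, and 4.2/√N is conservative. Allow for the seven frequencies tested, and repeat with other cutoffs.
5. Estimate chance from the actual trains, especially bursty ones, by recalculating phases with false periods unrelated to the stimulus or its harmonics.
6. Classify a significant response as bimodal only if PLV2 exceeds PLV1, because a single sharp peak raises both.
7. Plot both scores and the bimodal fraction against frequency. Note that peaks must be half as wide to score equally on PLV2.
8. Follow each peak's unwrapped phase across frequencies. The slope in radians per hertz, divided by 2π, should give a delay plausible for this short pathway.

The revised draft should treat these labels as descriptions of shape, since unequal opposing inputs can look unimodal when locking is weak. How often rabbit nuclear cells show two peaks is uncertain, and his histograms will have to settle it.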